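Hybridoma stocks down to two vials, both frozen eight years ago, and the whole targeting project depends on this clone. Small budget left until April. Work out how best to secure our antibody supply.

My best protection is to get the antibody sequenced, because then it can be made recombinantly whatever happens to the cells. I'll thaw one vial and use it for both sequencing and a fresh bank. Eight years in liquid nitrogen should be fine, although storage at minus 80 would make recovery much less certain.

Before thawing, I'll check whether the originating lab or a repository holds the clone or its sequence, and set aside any old antibody as a reference. I also need a binding assay ready, since growth doesn't guarantee secretion.

I'll thaw quickly at 37 °C, dilute into warm medium, spin at about 150 g for five minutes, and seed a 24-well plate at roughly 300,000 viable cells per mL. The original medium with 20% FBS and a hybridoma cloning supplement gives them the best chance. As soon as there are cells to spare, I'll freeze a pellet for RNA and two or three early vials, then test for binding and mycoplasma.

If secretion is good, I'll bank ten to fifteen vials across two nitrogen tanks. If it's weak, nonproducers are probably taking over, so I'll subclone at about 0.5 cells per well and screen. If recovery is poor, I'll try feeder cells and save some material for RNA immediately, as even a failing culture can yield sequence. The second vial stays frozen until I know what went wrong. The last resort is sequencing purified antibody by mass spectrometry, which costs considerably more.

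The money goes first on variable region sequencing, typically several hundred to a couple of thousand dollars. I'll ask the provider to exclude the aberrant kappa chain that many fusion partners contribute. Next comes a litre of culture in serum-free or low-IgG medium, which should give roughly 10 to 50 mg from protein G. A small recombinant batch to confirm that the sequence binds can wait until April.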